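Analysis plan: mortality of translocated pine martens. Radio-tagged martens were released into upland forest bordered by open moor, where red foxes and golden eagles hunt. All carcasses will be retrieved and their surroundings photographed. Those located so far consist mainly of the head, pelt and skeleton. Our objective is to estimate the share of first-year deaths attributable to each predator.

Because feeding can remove fatal wounds, we will open each mouth before moving the head. A marten that bit an eagle may retain feathers, which we will photograph, collect and have identified. Eagle feathers there, without evidence of another killer, will indicate probable eagle predation. Empty mouths will exclude nothing.

We will skin the nape and shoulders even when skulls are intact, assigning eagle predation where talon punctures bled. Severed ribs will count only as feeding, possibly by eagles. These criteria are untested in martens, so we will check site evidence and report totals with and without probable cases.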